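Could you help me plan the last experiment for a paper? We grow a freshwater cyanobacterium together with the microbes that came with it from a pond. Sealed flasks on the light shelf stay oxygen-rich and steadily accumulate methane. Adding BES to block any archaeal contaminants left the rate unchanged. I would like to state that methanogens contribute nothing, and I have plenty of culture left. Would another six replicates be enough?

That statement could dismiss active methanogens, however many replicates you add. BES can stimulate methane production in lit, oxygenated lake water, sometimes many-fold, and might do so in your culture. Your rate difference equals production inhibited minus production stimulated, so zero could conceal both.

Use the spare culture to measure mcrA and methanogen 16S rRNA genes and transcripts, especially in untreated flasks, at the start and end. Absence with adequate detection limits supports a minor role, while expression leaves their share unresolved. Until then, report only that BES had no net effect.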